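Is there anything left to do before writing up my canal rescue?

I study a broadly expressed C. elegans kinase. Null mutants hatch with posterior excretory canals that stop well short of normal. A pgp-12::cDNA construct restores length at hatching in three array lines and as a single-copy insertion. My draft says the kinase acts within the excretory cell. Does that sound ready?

Best answer: All your lines share one weakness, which is the promoter. Although pgp-12 and glt-3 are called excretory-specific, their reporters also label other embryonic tissues. Length at hatching reflects embryonic activity, so kinase made elsewhere could be responsible. The extra expression is a qualitative observation, and false rescue has not been demonstrated, so check your own construct.

Image a single-copy reporter of your exact fragment in whole embryos, from the cell's birth to hatching. If other cells glow, rescue with the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from the threefold stage onward. That may be too late for lumen initiation, so failure would be ambiguous.

You can also tag the endogenous kinase with ZF1 and express ZIF-1 from that promoter, confirming that neighboring cells keep the protein. Include tagged animals with no driver, because native ZIF-1 degrades tagged proteins in early embryonic somatic cells. Use zif-1(gk117) if the kinase is required that early.

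Meanwhile, write that rescue is consistent with action in the excretory cell, but other embryonic tissues may contribute.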